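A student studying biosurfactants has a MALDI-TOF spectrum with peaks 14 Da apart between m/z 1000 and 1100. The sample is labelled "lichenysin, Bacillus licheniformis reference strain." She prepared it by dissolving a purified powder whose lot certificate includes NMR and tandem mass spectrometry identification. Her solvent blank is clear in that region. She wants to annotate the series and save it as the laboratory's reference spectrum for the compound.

1. What should she do first?

She should match the peaks to the certified lichenysin homologues, including sodium and potassium adducts at +22 and +38 Da.

2. When would expecting lichenysin from a reference strain mislead her?

It could mislead her if she relied on species or genes alone. The type strain can carry the cluster without detectable product, so cultures need chemical confirmation beside a known producer.

3. Does that concern apply here?

No. Her sample is the purified, chemically identified compound. She can label the matches and save the spectrum.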